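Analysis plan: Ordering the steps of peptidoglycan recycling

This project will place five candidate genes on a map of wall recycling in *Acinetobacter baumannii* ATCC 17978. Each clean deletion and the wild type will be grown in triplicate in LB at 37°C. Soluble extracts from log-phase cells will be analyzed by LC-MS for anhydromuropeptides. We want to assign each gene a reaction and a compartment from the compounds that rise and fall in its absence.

**Rationale.** Treating the accumulated compound as the missing enzyme's substrate is unsafe at the tetrapeptide-to-tripeptide step. Anhydro-tetrapeptide rises without the cytoplasmic carboxypeptidase ElsL, because imported fragments are not shortened. It also rises, and anhydro-tripeptide falls, without the periplasmic transpeptidase LdtAb. The favored, though unproven, explanation is that those fragments mirror a wall devoid of tripeptide stems. Fragment levels alone could therefore put a cross-linking enzyme on the recycling map.

**Step 1: Precursors.** Our primary classifier will be UDP-MurNAc-tetrapeptide, measured in the same extracts on the same instrument. ElsL loss makes it abundant and depresses UDP-MurNAc-pentapeptide, while wild type and an *ldtAb* single mutant show none. This difference holds regardless of why LdtAb affects the fragments. We will score the tetrapeptide precursor as absent only where the pentapeptide is detected.

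**Step 2: Walls.** For deletions with raised anhydro-tetrapeptide but no tetrapeptide precursor, we will purify sacculi from overnight cultures and compare muramidase digests with wild type. Disappearance of 3-3 cross-links and tripeptide stems indicates LdtAb loss. ElsL loss instead increases both and reduces total cross-linking, although that profile is not proof of a carboxypeptidase. Fluorescent D-amino acid labeling will provide support, as side-wall signal is lost only in the transpeptidase mutant.

**Step 3: Import.** For deletions that accumulate the precursor, we will also delete *ampG* and compare the result with the *ampG* single mutant. An ElsL-type defect should then make no difference to anhydro-tetrapeptide in cells or supernatant, and the tetrapeptide precursor should drop below the pentapeptide. It is not known how an LdtAb-type shift responds, so this comparison will never classify a gene by itself.

**Step 4: Activity.** Proteins from that group will be purified and tested for conversion of tetrapeptide to tripeptide.

**Decision rule.** We will place a gene at cytoplasmic trimming only when precursor accumulation, import dependence and enzyme activity agree. A gene lacking the precursor signal will be placed only after its wall profile is in hand.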